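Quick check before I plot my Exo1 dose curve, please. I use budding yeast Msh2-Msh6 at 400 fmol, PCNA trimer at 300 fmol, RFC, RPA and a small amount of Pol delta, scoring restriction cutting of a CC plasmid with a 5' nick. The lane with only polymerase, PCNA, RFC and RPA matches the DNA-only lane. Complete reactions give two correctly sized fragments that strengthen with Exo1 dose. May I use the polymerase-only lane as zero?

Best answer: You may. That choice causes trouble when there is enough Pol delta to restore the site by strand displacement, because a slight excess of Msh2-Msh6 over PCNA suppresses that signal and the blank then overstates the background. Your polymerase-only lane matches DNA alone, so your Pol delta produces no detectable displacement product and there is nothing for Msh2-Msh6 to remove. Subtract that lane's cut fraction from each complete reaction and plot the result against Exo1 dose as planned.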